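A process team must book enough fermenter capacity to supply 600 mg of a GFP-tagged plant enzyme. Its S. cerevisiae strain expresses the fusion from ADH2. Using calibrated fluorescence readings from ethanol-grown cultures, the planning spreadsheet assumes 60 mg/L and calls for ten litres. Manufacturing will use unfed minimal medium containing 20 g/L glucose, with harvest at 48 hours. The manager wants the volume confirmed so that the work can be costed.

Readings like these come from cells that have grown on ethanol throughout, with ADH2 fully active. Production cells will instead exhaust glucose first and then adapt to the ethanol they released.

Question 1: Can the team confirm ten litres?

No, because strength on ethanol does not carry over to cells that have undergone this diauxic shift. Expression could be about thirty times lower. If titre fell in proportion, the order would need around 300 litres, although that only illustrates the risk.

Question 2: What should change before a larger vessel is booked?

The team should try another promoter. SSA1 comes first because its output builds across the shift to a maximum near two days. HXT7 fits a one-day process better. ADH2 could still serve with rich medium or an ethanol feed.

Question 3: Which number belongs in the spreadsheet?

It needs the enzyme titre measured at 48 hours under manufacturing conditions, especially as SSA1 has only limited fluorescence evidence. Follow the candidates through that batch, check growth and titre for the best two, and divide 600 mg by the winner's recoverable yield per litre.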